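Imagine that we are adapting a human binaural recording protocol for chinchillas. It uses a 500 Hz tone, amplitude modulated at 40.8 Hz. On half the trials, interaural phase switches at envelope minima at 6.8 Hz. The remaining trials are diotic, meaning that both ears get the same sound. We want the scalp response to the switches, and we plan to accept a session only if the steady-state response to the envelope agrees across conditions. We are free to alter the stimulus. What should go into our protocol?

Two sounds with the same envelope need not give the same measured envelope response. In human EEG at these rates, the switching sound gives the larger one on average. Copy our acceptance rule blindly, and you risk throwing away good sessions. Modulate at 81.6 Hz, though, and the human responses show no detectable difference.

The arithmetic that should catch your eye is that 6.8 goes into 40.8 exactly six times. Whenever one condition adds a periodic change whose rate divides the modulation rate, test for agreement before you demand it.

So, first, make 81.6 Hz your candidate modulation rate, and leave the switching at 6.8 Hz, still at envelope minima. In people, this also makes the switching response bigger, although its signal-to-noise ratio does not measurably improve, so don't budget for shorter sessions.

Second, pilot both modulation rates with the conditions interleaved. What I have told you applies to mostly older humans, with ±90° switches and a right-mastoid recording. A chinchilla might give a smaller difference, a larger one or a reversed one.

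Third, check that the envelope response rises well above the noise. Agreement between two noise measurements tells you nothing about the response.

Fourth, compare conditions at the modulation rate and at the switching harmonics on either side. Those are 34.0 and 47.6 Hz for the lower rate, and 74.8 and 88.4 Hz for the higher.

Fifth, compare noise in nearby nonharmonic bins, and the fraction of epochs rejected for artifacts. If those match, an amplitude difference in either direction does not justify discarding the session.

If our animals give strong, matching responses at 81.6 Hz, we write that rate and the agreement check into the protocol. If we have to fall back on 40.8 Hz, we accept sessions on noise and rejection rates, and take envelope encoding from the diotic trials.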